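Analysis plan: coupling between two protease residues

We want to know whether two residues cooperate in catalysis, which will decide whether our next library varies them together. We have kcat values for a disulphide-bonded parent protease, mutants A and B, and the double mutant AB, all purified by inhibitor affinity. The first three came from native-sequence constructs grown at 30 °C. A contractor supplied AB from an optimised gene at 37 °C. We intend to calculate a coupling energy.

First we will rebuild AB in the native gene and express all four proteins together at 30 °C. Coding sequence and culture temperature can change apparent turnover severalfold despite affinity purification. In ΔΔG = −RT ln[(kcat,AB × kcat,parent)/(kcat,A × kcat,B)], a threefold bias in AB creates about 2.7 kJ/mol of false coupling at room temperature. We will use titrated active sites for each kcat and propagate errors from independent preparations. Since the generality of this bias is uncertain, any coupling must persist when all four are remade at 37 °C before it guides the library.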